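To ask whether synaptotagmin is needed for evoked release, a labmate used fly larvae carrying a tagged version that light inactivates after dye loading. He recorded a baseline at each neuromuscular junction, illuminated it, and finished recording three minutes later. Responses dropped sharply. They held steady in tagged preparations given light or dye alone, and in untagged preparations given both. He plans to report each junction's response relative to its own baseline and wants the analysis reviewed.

A hasty review would send him off to measure partner transcripts, wrongly treating this experiment like a long-term knockdown. That concern arises when RNAi against a release component runs for days. Over such a period, silencing one active-zone gene can lower the mRNA and protein of its partners, so the phenotype may reflect several losses. Rbp RNAi, for instance, can take away about half of the unc-13 message.

Here, recording ended three minutes after illumination. That is too soon for altered gene expression to deplete proteins at the terminal. Any lasting effect of carrying the tag was already present in the baseline. His paired analysis is appropriate, and he should complete it as follows.

1. Apply the same recording quality criteria to every group, requiring a stable baseline and reliable nerve stimulation.

2. Average the evoked amplitudes in equal windows before and after treatment, confirming that stimulus rate and bath calcium were constant.

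3. Divide the later mean by the baseline mean for each junction. The percentage reduction is 100 × (1 − after/before).

4. Average junctions from the same larva, so that the sample size is the number of animals.

5. Calculate the same ratios over the same interval for the light-only, dye-only and untagged controls. These account for rundown and for general harm from light or dye.

6. Compare the experimental ratios with the control ratios, and report the differences with confidence intervals. Show the individual animals and representative traces.

7. State the interval between illumination and measurement in the figure legend, since the interpretation depends on it.

If the comparison bears out the drop he saw, he can conclude that acute photoinactivation of synaptotagmin impairs evoked release. He needs no expression panel to support that statement.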